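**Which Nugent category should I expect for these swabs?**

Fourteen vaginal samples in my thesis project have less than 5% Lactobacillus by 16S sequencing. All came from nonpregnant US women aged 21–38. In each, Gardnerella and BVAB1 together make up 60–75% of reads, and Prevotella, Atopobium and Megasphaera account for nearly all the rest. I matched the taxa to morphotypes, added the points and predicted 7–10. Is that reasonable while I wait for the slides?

Yes, 7–10 is the sensible prediction.

Adding points from taxa becomes misleading when Lactobacillus, Gardnerella and BVAB1 are all scarce. In particular, communities dominated by Enterococcus or Staphylococcus most often score 0–3 despite an arithmetic prediction of 4–6. Your samples consist mostly of Gardnerella and BVAB1, so they are the kind of community the score was built to recognize.

The usual reasoning therefore applies. Few or no Lactobacillus-like rods contribute three or four points. Abundant small Gram-variable or Gram-negative rods, consistent with your Gardnerella and Prevotella, contribute about four more. Curved rods, which can include BVAB1, add up to two. That puts the expected total in the high category.

Report the category without promising an exact score, because read percentages do not supply counts per field and an occasional slide may come out lower. Have the smears read without access to the profiles, as you normally would. State that you define high as 7–10, since some studies begin that category at 8.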